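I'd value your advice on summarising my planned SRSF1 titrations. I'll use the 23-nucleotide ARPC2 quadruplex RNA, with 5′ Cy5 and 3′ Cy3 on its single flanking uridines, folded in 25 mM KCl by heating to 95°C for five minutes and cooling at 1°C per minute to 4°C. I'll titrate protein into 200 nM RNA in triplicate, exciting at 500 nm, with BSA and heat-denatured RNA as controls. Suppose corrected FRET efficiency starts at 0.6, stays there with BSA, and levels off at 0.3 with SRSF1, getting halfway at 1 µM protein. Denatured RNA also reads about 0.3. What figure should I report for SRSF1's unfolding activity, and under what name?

I start with the RNA, and wonder whether the dyes let it fold properly. Cyanines can stack on a terminal quartet and shift stability, but these sit on flanking uridines, leaving the guanines intact. To invalidate the assay they would have to largely prevent or redirect folding. Slow cooling in potassium, followed by an efficiency of 0.6 that drops to 0.3 on denaturation, makes that unlikely. A modest stability shift just means the number belongs to the labelled construct.

Next I follow the light. Bound protein could change dye brightness without opening the RNA, but it would have to halve the corrected efficiency and happen to stop at the denatured value. Unfolding is the simpler explanation, and BSA argues against a general protein effect. With properly corrected efficiency, I can take 0.45 as about half converted.

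Then I follow the protein, since some is tied up on RNA. At the midpoint about 100 nM RNA is converted, so one-to-one binding leaves roughly 0.9 µM free. That is a small correction, though it would grow if several proteins bound each strand. Quoting total protein avoids assuming a stoichiometry.

I would report an apparent half-maximal unfolding concentration, or unfolding EC50, of about 1 µM total SRSF1, with the fitted uncertainty. I would state alongside it the 200 nM labelled RNA, 25 mM KCl, measurement temperature and FRET change from 0.6 to 0.3. I would not call it a Kd or a rate, because it combines binding with opening and contains no timing information.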